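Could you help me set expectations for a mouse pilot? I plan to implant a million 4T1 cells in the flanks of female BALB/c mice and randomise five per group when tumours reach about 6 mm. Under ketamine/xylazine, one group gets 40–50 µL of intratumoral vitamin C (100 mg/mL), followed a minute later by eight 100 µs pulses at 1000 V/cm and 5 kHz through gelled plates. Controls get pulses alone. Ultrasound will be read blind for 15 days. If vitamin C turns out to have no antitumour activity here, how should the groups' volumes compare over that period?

I'll start with where the injection goes. A 6 mm tumour holds roughly 110 µL, so 40–50 µL is a substantial addition. Some will leak along the needle track or under the skin, and the rest will spread unevenly before being absorbed. That could inflate the earliest scans, but it should not last beyond a day or two.

Could the needle and pressure shrink the tumour, given that controls get neither? I would need to lose about half the viable cells to delay growth by one doubling, roughly a few days. A narrow track and a brief pressure rise should kill far fewer, and 4T1 readily replaces such losses.

Next I follow the solute, which is about 0.5 M. As sodium ascorbate it is roughly three times isotonic and could add some local injury in permeabilised cells. However, these pulses are mainly reversible, and dilution starts immediately, so I would expect patchy damage with a surviving rim. Unneutralised ascorbic acid is different: at about pH 2, this dose could overwhelm tissue buffering and cause necrosis simply as an acid. Ultrasound then counts dead core and oedema along with living tumour, so minor killing will barely register in the final volume.

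Assuming a near-neutral injectable preparation, I expect both groups to grow several-fold over the 15 days with largely overlapping curves. Both may swell or pause briefly after pulsing, but the injected group should show no sustained shrinkage, and modest gaps between groups of five would be unremarkable. I would confirm the pH before starting and neutralise the solution if it is made from free acid. If a lasting difference appears, I would test pulses plus a vehicle matched for volume, pH and osmolality before crediting ascorbate itself.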